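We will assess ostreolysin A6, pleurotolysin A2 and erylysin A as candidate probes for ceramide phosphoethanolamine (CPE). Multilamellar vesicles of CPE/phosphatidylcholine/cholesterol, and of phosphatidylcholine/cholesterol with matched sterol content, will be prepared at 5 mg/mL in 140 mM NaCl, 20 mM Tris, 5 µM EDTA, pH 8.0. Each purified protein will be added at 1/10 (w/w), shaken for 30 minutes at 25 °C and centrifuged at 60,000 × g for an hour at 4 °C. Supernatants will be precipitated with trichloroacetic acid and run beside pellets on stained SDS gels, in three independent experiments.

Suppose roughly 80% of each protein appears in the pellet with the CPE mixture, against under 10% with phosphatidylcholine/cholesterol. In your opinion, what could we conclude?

You could conclude that all three proteins bind these cholesterol-containing membranes in a CPE-dependent way, which makes each a reasonable candidate for a CPE probe.

In a sedimentation assay, the first thing to ask is whether protein could reach the pellet without binding anything, for example by aggregating during shaking. Here, each protein meets the same buffer, shaking and centrifugation with the control vesicles, and under 10% comes down. That figure already includes any spontaneous aggregation, nonspecific binding and liquid trapped in the pellet, so these cannot account for 80%. Soluble proteins of roughly 15 kDa also barely sediment in an hour at 60,000 × g. For aggregation to explain the difference, it would have to occur only when CPE is present, which would itself imply an interaction with those membranes. A protein-only tube would therefore not change the interpretation.

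The rest of the design supports the same reading. Sterol content is matched, so the difference follows the replacement of phosphatidylcholine with CPE. Running the precipitated supernatants beside the pellets lets you see protein move from one fraction to the other. A difference of eightfold or more, reproduced in three independent experiments, is well beyond the ordinary imprecision of stained gels.

The conclusion applies to the compositions tested. Similar pellet fractions at a single protein-to-lipid ratio do not rank the three affinities, and selectivity over sphingomyelin is a separate question for the next stage of probe development. From this experiment, you can report that ostreolysin A6, pleurotolysin A2 and erylysin A each clearly distinguish CPE-containing vesicles from phosphatidylcholine/cholesterol vesicles at pH 8.0.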